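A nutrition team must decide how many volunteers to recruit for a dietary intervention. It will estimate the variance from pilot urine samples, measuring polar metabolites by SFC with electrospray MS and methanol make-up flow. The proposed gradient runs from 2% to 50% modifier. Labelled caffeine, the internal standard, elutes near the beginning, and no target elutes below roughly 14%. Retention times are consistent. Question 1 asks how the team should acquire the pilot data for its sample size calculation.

The team should start the gradient at about 10% modifier. It should first confirm, with a scouting run to 50% and a correction for gradient delay, that the earliest target really needs 14%, and then begin a few points below that value. At a 2% start, caffeine enters the source in CO2-rich mobile phase, where the spray can pulse even with make-up flow. Consistent retention shows that the separation repeats, but says little about peak areas. The higher start also shortens the gradient.

**Question 2. How could one early peak change the number of volunteers?**

Every metabolite area is divided by that peak's area. With independent errors, relative standard deviations follow RSD(ratio) ≈ √(RSD(metabolite)² + RSD(standard)²). This analytical variance adds to the biological variance, and the required sample size is roughly proportional to the total. If the standard contributed as much variance as all other sources together, the team would recruit about twice as many people as it would need with a steady standard.

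**Question 3. What must be checked before the pilot variance is trusted?**

The benefit of a higher start rests on preliminary evidence from a single instrument, and its size is unknown. The team should therefore inject spiked pooled urine about six times at 10% and six times at 2%, then compare RSDs for caffeine's raw area, the metabolite areas and the ratios. Scatter that affects only early peaks suggests pulsing, particularly when their UV areas are stable.

It should also verify that the earliest metabolites remain resolved and that caffeine emerges after the solvent front. If caffeine is unretained, or the ratios vary more than the raw metabolite areas, the team needs a standard that elutes among the targets. That replacement must also be isotope-labelled if the compound occurs in urine.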